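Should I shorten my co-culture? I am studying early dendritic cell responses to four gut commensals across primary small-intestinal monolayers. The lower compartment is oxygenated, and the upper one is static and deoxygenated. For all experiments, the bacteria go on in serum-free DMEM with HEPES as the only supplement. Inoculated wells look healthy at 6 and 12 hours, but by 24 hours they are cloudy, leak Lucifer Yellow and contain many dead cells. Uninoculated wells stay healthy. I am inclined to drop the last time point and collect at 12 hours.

Shortening it is sensible. Cloudy medium and epithelial damage confined to inoculated wells point to overgrowth in a chamber with no washout.

I would hesitate if these were preliminary controls for an experiment that would later include bile. Fasted-state bile and commensals can protect hypoxic epithelium from each other, so a failure with bacteria alone need not predict failure of the full model. However, you use DMEM and HEPES throughout. With no bile in the design, the failing wells are your actual experimental condition, and you can take them at face value.

Here is how to fix the collection time.

1. Set up replicate inoculated and uninoculated inserts for 6, 9, 12 and 16 hours, keeping your usual inoculum, dendritic cells and oxygen conditions. Use separate inserts for each time so that sampling does not admit oxygen.
2. Score live/dead staining at every endpoint. Looking healthy is insufficient, because cells can die while the layer stays in place.
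3. Measure Lucifer Yellow passage over an equal interval at each endpoint. Permeability is basal volume × basal concentration / (area × time × apical concentration), where time is the dye incubation period.
4. Follow each strain by viability qPCR, and collect basal medium for cytokines such as TNF-α and IL-10.
5. Compare viability and permeability with uninoculated hypoxic wells of the same age, deriving acceptable margins from replicate variation.
6. Select a time that passes both checks and gives a measurable dendritic cell response. If 12 hours does so, use it.

Confirm that window whenever you change the donor or the strains. If the response is too weak that early, try a smaller inoculum with a longer incubation and apply the same criteria. Cytokines from your current 24-hour wells should not be reported as signaling across an intact barrier.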